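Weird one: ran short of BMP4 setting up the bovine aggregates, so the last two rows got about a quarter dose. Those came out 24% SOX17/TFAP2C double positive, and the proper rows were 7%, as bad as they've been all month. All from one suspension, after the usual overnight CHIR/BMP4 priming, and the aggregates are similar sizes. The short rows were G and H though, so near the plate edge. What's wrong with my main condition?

Most likely your main condition has too much BMP4. Primed cells may need little more, and excess can push them towards amnion-like or extraembryonic mesoderm fates. An edge effect is possible, since evaporation concentrates the medium, but row G is mostly interior. If its inner wells were as good as row H, position is an unlikely explanation.

Next run, split one primed suspension like this:

- Test zero, an eighth, a quarter, half and full dose, with at least three replicate pools each, scattered across inner wells surrounded by PBS.
- Put quarter and full doses in one edge row too, to see whether yield follows dose or position.
- Keep the BMP4 lot and other cytokines constant. If you topped up the short rows with something different, reproduce that too.

Count double positives per aggregate as well as percentages, and confirm them with OCT4 or NANOG. Stain any leftover aggregates for GATA3 and HAND1 now, since more SOX17-negative cells expressing these at full dose would support overdosing.

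If the lower dose wins twice, adopt it. If position wins, check evaporation by measuring final well volumes. If everything is poor, shorten priming or omit its BMP4. Also check whether a new, more potent BMP4 lot arrived when the bad month began.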